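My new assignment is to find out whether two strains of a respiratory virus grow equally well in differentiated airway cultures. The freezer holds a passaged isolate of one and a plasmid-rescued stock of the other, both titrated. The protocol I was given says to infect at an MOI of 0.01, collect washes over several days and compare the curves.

That dose alone could mislead me, because passage may have left defective particles that suppress growth without registering in the titer. I will test both viruses in triplicate at 0.001, 0.01 and 0.1 within one batch, committing to 0.001 as my main readout and checking that it infects every insert. A lag throughout the series would point to the strain. If the isolate falls behind only with heavier inocula, I will suspect its stock and try an independently made one. Since 0.001 rests on slender evidence, I need the series to verify it.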